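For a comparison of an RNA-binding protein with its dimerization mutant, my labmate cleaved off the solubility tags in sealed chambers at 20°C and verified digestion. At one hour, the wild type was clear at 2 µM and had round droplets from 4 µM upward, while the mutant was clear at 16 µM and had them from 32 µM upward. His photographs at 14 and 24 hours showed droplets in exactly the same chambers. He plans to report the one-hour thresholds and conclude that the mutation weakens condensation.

His reading is sound. Scoring at one hour misleads when a weakly interacting construct takes many hours to condense after cleavage. Chambers that first look clear then develop droplets overnight, and the early score exaggerates the effect of the mutation. Here, the same chambers were positive at 1, 14 and 24 hours. Both proteins condensed promptly and neither boundary moved, so he can use the one-hour scores as planned.

He should report an apparent threshold between 2 and 4 µM for the wild type and between 16 and 32 µM for the mutant, along with the buffer, temperature and imaging times. The shift is roughly eightfold, although the spacing of his dilutions allows anything from about fourfold to sixteenfold. The word "apparent" belongs there because he scored visible droplets without testing for equilibrium.

Nothing needs repeating, and further measurements of these two constructs under the same conditions can also be read at one hour. His conclusion that the mutation weakens condensation stands.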